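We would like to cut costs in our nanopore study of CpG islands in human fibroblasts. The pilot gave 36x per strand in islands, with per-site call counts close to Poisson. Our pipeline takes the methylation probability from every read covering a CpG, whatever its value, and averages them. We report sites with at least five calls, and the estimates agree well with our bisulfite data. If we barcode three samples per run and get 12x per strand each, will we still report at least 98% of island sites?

You should, and an ordinary coverage calculation is the right way to check. Such calculations become misleading when low-confidence calls are discarded before the minimum count is applied. Those discards concentrate at certain sites, especially in islands, and can empty them despite ample depth. Your pipeline uses every probability whatever its value, so an ambiguous call still counts toward the five. Sites can drop out only through a shortage of reads.

1. Use island depth as the model's mean, keeping strands separate as you do now. Your pilot supports a Poisson model, and an even three-way split gives a mean of m = 12.

2. Calculate the chance of fewer than five calls as exp(−m) × (1 + m + m²/2 + m³/6 + m⁴/24). At m = 12, this is about 0.8%, leaving about 99.2% of island sites reportable in each sample. No further allowance for caller confidence is needed.

3. Allow for uneven barcodes and variable yield, which are your main risks. At m = 11, the loss is about 1.5%, and at m = 10 it is about 2.9%. Balance the libraries carefully so that the weakest reaches at least 11x.

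4. Confirm the prediction by randomly keeping a third of the pilot reads and counting island sites below five calls. If later libraries have more variable coverage than the pilot, switch to a negative binomial fitted to their counts.

5. Calculate power from the coverage distribution at the new depth. A site with a dozen calls gives a noisier estimate than one with three dozen, even though both are reported. If your analysis requires a site to be present in every sample, remember that the shared set will be smaller than any one sample's set.

If that power is sufficient, go ahead with three samples per run and top up any library that falls short.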